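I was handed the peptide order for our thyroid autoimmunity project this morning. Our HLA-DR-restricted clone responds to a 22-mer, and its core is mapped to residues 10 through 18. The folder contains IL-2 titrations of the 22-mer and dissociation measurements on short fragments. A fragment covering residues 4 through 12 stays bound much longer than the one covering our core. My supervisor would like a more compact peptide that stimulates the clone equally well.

My instinct is to cut at residue 8, leaving two flanking residues and removing more of that stable register. But its first anchor is residue 4, so starting at 6 already removes it. Cutting further would discard our own P-4 and P-3, which may be worth severalfold in potency. Glycines would probably make up only some of the loss.

Nor do those dissociation rates establish competition. Our register was measured with trimmed flanks, which may understate its stability.

So I will start at 10 − 4 = 6 and leave both flank and core native. For comparison I need the parent, starts at 7 and 8, and a version with glycines at 6 and 7. All will end at residue 22 and have identical terminal chemistry.

I will titrate them together on several days and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). A shorter version must preserve both EC50 and maximum. The evidence for keeping four residues comes mainly from one mouse epitope, so my curves get the final say.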